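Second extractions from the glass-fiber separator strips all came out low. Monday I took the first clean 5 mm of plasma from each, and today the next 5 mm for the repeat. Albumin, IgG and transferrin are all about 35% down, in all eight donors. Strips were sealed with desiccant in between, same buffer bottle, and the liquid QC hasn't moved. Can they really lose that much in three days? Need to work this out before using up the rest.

Probably not. The likeliest explanation is that you sampled a different part of the strip. On glass-fiber separators, the first 5 mm beyond the red cells can yield much more protein than the rest, even when it looks clean, so adjacent 5 mm pieces aren't true replicates. Those three proteins are normally stable for three days when dry, and the same drop in all three across eight donors fits Monday's pieces reading high.

There are two less likely possibilities:

- Today's extraction may have been less efficient, which a liquid QC wouldn't reveal. Check buffer volume, shaking time and whether the pieces were fully submerged. Re-extract the used pieces from both days if you kept them, allowing for carried-over liquid.
- Further drying may have made the protein slower to dissolve, especially if the strips were still damp on Monday. A longer extraction should recover much of that.

The gradient may differ between devices, so leave the remaining donor material sealed and test this on fresh strips:

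- Load six with the same blood at your usual volume and dry them as before.
- From three, cut four consecutive 5 mm pieces from the red-cell edge and extract them separately in one batch. If the second is about 35% lower than the first, you have your answer that day. The others show where recovery flattens.
- Store the other three for three days with desiccant, then extract the same positions. Comparing like positions shows any storage loss.

Meanwhile, check the ratios of IgG and transferrin to albumin in your existing results. If they agree between days, the repeats may still be useful as relative measurements, but don't average the absolute values or apply a blanket 35% correction.

For future strips, unless your test suggests otherwise, discard the first 5 mm, extract one piece from 5 to 20 mm within the plasma zone and split the extract for repeats. Keep that position fixed, since recovery still declines gently along it. If you need to keep dry material, cut the strip lengthwise so both halves span the same positions. Normalizing to total protein corrects remaining shared shifts, but keep the raw values, since it also erases real differences in total protein between donors.

For these eight, today's pieces are probably more representative of the plasma zone, and any leftover extract from them is the best material for an analytical repeat. Expect the remaining strip to read somewhat lower again.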